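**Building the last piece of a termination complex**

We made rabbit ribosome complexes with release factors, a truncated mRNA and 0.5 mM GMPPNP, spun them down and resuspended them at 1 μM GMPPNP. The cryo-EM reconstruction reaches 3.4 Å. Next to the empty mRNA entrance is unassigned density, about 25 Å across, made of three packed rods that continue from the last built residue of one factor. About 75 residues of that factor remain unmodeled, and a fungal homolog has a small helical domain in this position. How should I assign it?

**Best answer:** Build it as the factor's missing domain, starting from the homolog.

There is a circumstance in which that would mislead you. When a shortened message leaves an RNA site open, nucleotide from the assembly mix may lodge there and persist through pelleting and dilution. An isolated blob the size of one nucleotide should therefore be tested as the added reagent first. But you describe three packed rods continuing from the protein chain. A GMPPNP molecule of about 0.5 kDa cannot produce that, whereas 75 residues, a little over 8 kDa, suit it well. Ordinary model building applies.

1. Align the rabbit and fungal sequences over the missing region itself. Extensions can diverge even when the cores agree, so confirm that the helices are likely to be shared.

2. Prepare a homology model or predicted structure with the rabbit sequence, and trim any unreliable loops.

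3. Inspect the local resolution. If the region is blurrier than the ribosome, try focused classification and filter the map appropriately.

4. Dock the domain as a rigid body. Check that the helix lengths and packing match the rods and that the chain joins your last built residue without strain.

5. Adjust the connection and loops, using bulky side chains to establish the register wherever they are visible. If only the backbone is clear, limit the model accordingly.

6. Refine against one half-map with geometry and secondary structure restraints, then check against the other for overfitting. Examine clashes with the neighboring ribosomal proteins and RNA.

7. Report the residue range, the local resolution and the source of the starting model. Leave out any stretches that you cannot follow.

You do not need a preparation without GMPPNP to make this assignment. The size, fold and connection to the factor are the relevant evidence, and the position of the fungal domain agrees with them.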